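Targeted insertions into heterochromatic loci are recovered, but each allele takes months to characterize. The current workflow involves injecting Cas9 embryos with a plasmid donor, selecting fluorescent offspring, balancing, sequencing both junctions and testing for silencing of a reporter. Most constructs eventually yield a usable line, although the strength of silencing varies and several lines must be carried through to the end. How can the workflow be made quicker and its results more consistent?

Use Cas9 once per locus to install a landing site, then deliver every construct by phiC31 cassette exchange. A marker flanked by inverted attP sites works well. Validate that founder with long reads, and confirm that a test insert silences. Later constructs then need only junction PCR for orientation, and two lines each should usually suffice.

Variation between your current lines has three likely sources:

- Plasmid donors can integrate with backbone or as tandem copies, which junction sequencing misses. Add a counterselectable backbone marker and check copy number by digital PCR.
- Silencing can depend on parental origin and build over generations, particularly in piRNA clusters. Standardize cross direction, generation and age.
- Background, Y chromosome dosage and temperature modify heterochromatin. Use one recipient stock, keep crosses at 25 °C and include a reference line.

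Check copy number in your existing strong and weak lines first. If their structures match, concentrate on the crossing conditions and background.

To save generations, cross injected adults directly to balancers and genotype fluorescent offspring as soon as they have bred. Run reporter crosses while establishing the stocks. Flank the marker with loxP sites so you can remove it. In a piRNA cluster, a strong marker promoter may mask an insert's effect even when small RNAs are made, so excise it with Cre and retest before calling a construct inactive.

For a locus you will target only once or twice, a landing site won't repay the setup time, so keep Cas9 and adopt the earlier screening.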